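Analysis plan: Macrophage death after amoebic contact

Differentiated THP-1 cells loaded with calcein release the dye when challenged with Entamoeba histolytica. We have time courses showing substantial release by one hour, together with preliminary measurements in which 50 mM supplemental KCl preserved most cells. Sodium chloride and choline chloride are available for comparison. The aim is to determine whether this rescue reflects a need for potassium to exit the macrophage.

The primary endpoint will be how much more control salt than KCl is needed for half-maximal rescue. Simply matching the preliminary dose could miss selectivity, because sodium and choline can also protect substantially at 50 mM.

Each chloride will be serially halved from 50 to about 1.5 mM and added just ahead of the amoebae. A potassium sulfate series will start at 25 mM. One-hour release will be corrected for leakage in the same medium without amoebae, omitting injurious doses, and normalized so that unsupplemented killing equals 100.

The model will be y = B + (100 − B)/(1 + (c/IC50)^h), with added cation c, residual killing B, slope h and midpoint IC50. We will conclude selectivity if the confidence intervals for both control-to-KCl IC50 ratios lie above one and the two potassium salts behave alike. Both controls will be retained because their ranking varies between cell types and macrophage evidence is limited.

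To locate the effect in the host, we will pretreat macrophages with channel blockers, wash before challenge, and separately check that potassium falls before dye escapes.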